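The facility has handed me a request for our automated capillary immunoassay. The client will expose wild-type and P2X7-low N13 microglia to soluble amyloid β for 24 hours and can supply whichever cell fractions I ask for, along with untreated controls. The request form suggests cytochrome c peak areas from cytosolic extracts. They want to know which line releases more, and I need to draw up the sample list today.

Precise peaks cannot count protein absent from the extract. After this exposure, wild-type cytosol holds slightly less cytochrome c than the variant's, even though its mitochondria lose about a third more. Changing instruments won't alter that. Microvesicle shedding seems the likeliest route out, but I can't exclude leakage and debris from injury.

I'll try dividing mitochondrial cytochrome c peaks by VDAC peaks, provided VDAC is stable, then taking 100 × (1 − treated/untreated) per line. That estimates loss, which may exceed true release. I'm requesting mitochondrial fractions and basing the comparison on them.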